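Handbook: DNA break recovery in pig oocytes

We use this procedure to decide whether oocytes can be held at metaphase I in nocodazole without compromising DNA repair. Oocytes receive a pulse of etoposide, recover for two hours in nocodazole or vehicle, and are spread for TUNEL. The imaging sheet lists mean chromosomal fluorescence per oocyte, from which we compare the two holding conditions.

1. Prepare undamaged, freshly damaged and recovered oocytes in both media, saving some of each for comets. In mouse oocytes, damaged bivalents recovering without microtubules become disorganised, and TUNEL can drop below that of repairing controls while damage persists. Poor enzyme access is the suspected cause. Whether pigs share this problem needs testing.
2. Score cruciform shape and SMC3 and SMC4 axes first, especially after recovery in nocodazole. Disorganisation needs both damage and spindle loss, so drug-only and freshly damaged controls can miss it. If structure differs, treat lower TUNEL as probable under-detection.
3. Run alkaline comets, because lysis removes the need for enzyme access. Add neutral comets for double-strand claims, since alkaline tails include single-strand lesions.
4. Calculate (recovered − undamaged)/(freshly damaged − undamaged) per assay, medium and replicate. This gives the fraction of signal remaining. Accept better repair only when comets agree, because TUNEL alone could favour the worse medium.
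5. Measure the chromosome-to-pole ratio of phosphorylated MDC1 to check repair factor recruitment. Include taxol as a contrast, since stabilised microtubules should limit structural disruption.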